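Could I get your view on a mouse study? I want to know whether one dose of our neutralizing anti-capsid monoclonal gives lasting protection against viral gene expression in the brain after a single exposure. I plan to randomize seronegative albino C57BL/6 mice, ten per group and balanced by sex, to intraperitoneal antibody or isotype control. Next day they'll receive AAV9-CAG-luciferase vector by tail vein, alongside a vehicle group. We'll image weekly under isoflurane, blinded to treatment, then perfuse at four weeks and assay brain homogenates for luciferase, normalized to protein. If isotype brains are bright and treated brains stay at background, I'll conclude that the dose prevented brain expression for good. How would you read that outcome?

The main question is whether a dark brain at four weeks reflects prevention or merely delay. Mouse IgG has a half-life of roughly a week, so treated animals may still carry antibody at harvest. With a replicating virus, that residue could suppress a small reservoir that later rebounds, though findings on such rebound are mixed. This vector cannot replicate or spread, however, and an anti-capsid antibody does not silence genomes already in the nucleus. Late expression would require coated particles to survive for weeks, shed their antibody and then reach the brain. Clearance and degradation are much more likely, and four weeks is ample for CAG-driven expression to appear.

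Another possibility is that immune complexes alter the immune response in treated mice, so that cells express luciferase and are then eliminated. Weekly imaging should reveal any substantial early signal, and complete removal of transduced brain cells within this period is unlikely.

The optical comparison could also mislead, because light from a control animal's head includes contributions from muscle and other tissues, while luciferin enters the brain less readily. The perfused homogenates address both problems by isolating the tissue and supplying substrate directly. Vehicle brains define background in the same material, and the isotype group accounts for nonspecific effects of IgG. Seronegativity and sex balance remove two further reasons for unequal transduction.

The study can go ahead as planned. Bright isotype brains alongside background readings in treated brains would show, with good confidence, that the dose prevented detectable brain expression from this single vector exposure. Permanence is inferred from the vector's biology, but the risk of later emergence is low. That conclusion concerns the exposure tested and does not imply protection against a later challenge or a replicating virus.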